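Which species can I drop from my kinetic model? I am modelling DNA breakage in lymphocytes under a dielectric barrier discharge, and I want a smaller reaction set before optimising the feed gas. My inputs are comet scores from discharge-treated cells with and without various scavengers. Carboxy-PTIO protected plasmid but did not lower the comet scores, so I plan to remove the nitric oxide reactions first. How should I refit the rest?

Keep those reactions until you have scored lymphocytes given carboxy-PTIO with the discharge off. Although it protects naked DNA, it can alone push comet damage above half the scale, concealing any protection. Evidence is limited, and in some other systems it looks harmless, so check yours against buffer, matching dose, embedding, time and temperature. If that control is high, find a harmless dose that still protects plasmid, or switch scavengers, and repeat the exposures before refitting. Subtracting a high baseline would fake protection. Until then, nitric oxide's contribution is undetermined.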